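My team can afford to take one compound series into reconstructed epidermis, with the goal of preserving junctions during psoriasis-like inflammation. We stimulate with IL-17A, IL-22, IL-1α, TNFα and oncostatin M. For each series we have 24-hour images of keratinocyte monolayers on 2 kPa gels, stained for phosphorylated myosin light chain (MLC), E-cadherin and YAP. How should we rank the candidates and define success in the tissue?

Most people would pick the series that best suppresses the monolayer rise in phospho-MLC. That could select a drug against a change the tissue never undergoes. These cytokines can already lower phospho-MLC in stratified epidermis within 24 hours, despite raising it in monolayers on gels as soft as yours. Junction breakdown and nuclear YAP do transfer between models, but neither demonstrates excess myosin phosphorylation.

Rank provisionally on junction preservation and reduced nuclear YAP, then run a small tissue pilot before committing.

1. Establish the healthy pattern. Expect predominantly basal, cytoplasmic phospho-Ser19 MLC and continuous phospho-Thr18/Ser19 MLC borders in the spinous and granular layers.
2. Apply the cytokines at 10 ng/mL apiece without compound. Anticipate loss of both signals and breaks in those borders. Confirm activity through CCL20 or IL-36γ induction and increased phospho-MLC in companion monolayers.
3. Quantify background-subtracted means over the epidermis, then by layer, and record border continuity. Divide by untreated values from the same model. Use variation between independent cultures to size the main experiment.
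4. Make junctional E-cadherin and β-catenin protein your primary endpoints, including at 48 hours. Their transcripts may stay flat. Add keratin 10 to follow differentiation.
5. Score YAP independently as (nuclear mean − background)/(adjacent cytoplasmic mean − background).
6. Include reference inhibitors. Blebbistatin and Y-27632 suppress contractility yet themselves damage junctions and drive YAP into nuclei in monolayers. The ROCK2 inhibitor KD025, at 20 μM, is a better benchmark because it can protect junctions and limit nuclear YAP without clearly altering diphosphorylated MLC in inflamed tissue. Off-target effects have not been excluded.

Define success as preserved junctions with less nuclear YAP, and keep a candidate that achieves this even if phospho-MLC does not move. The tissue decrease is supported mainly by staining in a single immortalized line, so let your pilot settle the direction in your cells.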